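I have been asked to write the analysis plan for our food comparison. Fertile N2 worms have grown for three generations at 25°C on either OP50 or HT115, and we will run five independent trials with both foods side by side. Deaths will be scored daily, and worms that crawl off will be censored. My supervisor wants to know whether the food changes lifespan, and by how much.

I should first ask when these worms will differ. At 25°C, food mostly changes mortality before about day 10 of adulthood, and the curves later converge or cross. My habitual logrank test weights all death times equally, so late deaths could hide a gain of around 15% in mean lifespan.

I will therefore name the generalized Wilcoxon test, which emphasizes early deaths, as primary before we score anything:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)`

The logrank result (`rho = 0`) will go beside it, and I will not swap them according to which is smaller.

For "how much," I need the difference in Kaplan-Meier mean lifespan with its confidence interval, plus the age at 75% mortality. Neither a logrank p-value nor one hazard ratio can bound that difference.

Finally, I will plot daily mortality, −ln(1 − deaths/number at risk), averaged across trials, on a log scale. If an early gap closes later and recurs across trials, I will call it reduced early mortality, without claiming slower aging.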